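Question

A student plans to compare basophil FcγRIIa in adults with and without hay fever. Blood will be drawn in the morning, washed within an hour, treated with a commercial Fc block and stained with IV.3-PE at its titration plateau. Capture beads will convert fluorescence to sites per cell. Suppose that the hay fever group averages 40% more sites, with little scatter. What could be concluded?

Model answer

The measurement assigns all the signal from a saturating reagent to one member of a family of similar proteins. At such concentrations a reagent may occupy relatives that it binds less well. The reading then becomes a weighted sum, and a change in either term moves it. Good precision does nothing to separate them.

Here the sum is roughly FcγRIIa plus some fraction of FcγRIIb, and resting basophils carry about ten times as much of the latter. Both groups may be overcounted, and their difference could lie wholly in IIb. The student could conclude that more IV.3 binds, but might mistake a rise in an inhibitory receptor for a rise in an activating one.

IV.3 at saturation can bind FcγRIIb substantially, and generic Fc block does not prevent it. A validated Fc block can stay, but should be followed by unlabelled aglycosylated anti-IIb clone 2B6, at 10 µg/mL for about 15 minutes in cold azide buffer, with IV.3 added without washing. This belongs in every donor's measurement tube, since a single pilot cannot correct for IIb levels that vary between people. As laboratories' findings conflict, the student should also compare unblocked aliquots, looking for B cells to fall to near background with 2B6 and for monocytes to stay unchanged.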